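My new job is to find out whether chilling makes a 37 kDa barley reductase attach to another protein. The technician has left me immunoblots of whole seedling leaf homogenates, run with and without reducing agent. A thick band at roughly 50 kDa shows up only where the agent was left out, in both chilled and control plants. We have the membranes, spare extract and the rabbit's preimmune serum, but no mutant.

Before calling that a complex, I should suspect Rubisco's large subunit. It crowds this position in leaf samples and can attract more nonspecific signal unreduced, so my clean reduced lanes cannot vouch for the band.

I'll stain the membranes and see whether its outline matches Rubisco's. Lacking a mutant, I'll probe unreduced extract with preimmune serum and, separately, secondary antibody alone. Signal there points to background. If both are blank, I'll try Rubisco depletion. I know of little evidence for barley, so the band stays unassigned until I've checked.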